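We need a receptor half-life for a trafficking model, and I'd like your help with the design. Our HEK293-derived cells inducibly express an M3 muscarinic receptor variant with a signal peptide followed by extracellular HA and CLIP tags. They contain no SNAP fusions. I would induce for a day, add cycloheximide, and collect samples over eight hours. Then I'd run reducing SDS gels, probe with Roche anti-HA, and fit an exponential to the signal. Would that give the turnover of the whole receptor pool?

Change the antibody to NEB's anti-SNAP antiserum, which also binds CLIP. On denaturing blots of your construct from HEK293-derived cells, Roche anti-HA shows just a weak, fast band and overlooks the mature, N-glycosylated form that makes up most of the pool. Receptor that simply matured during your chase would disappear from the HA blot, and your fit would count it as destroyed.

1. Prepare lysates at each time point, along with a lysate of non-expressing cells. Heating at 60–65 °C in reducing sample buffer works for this receptor.
2. Probe with the antiserum. Look for the mature band near 110 kDa and the faster band, and disregard anything also present in the non-expressing lane.
3. To assign the bands, keep a separate culture in 6 µM tunicamycin throughout induction. This blocks N-glycosylation, so look for loss of the slower band with the same antiserum.
4. Run a dilution series of the starting lysate, going down to the faintest signals you expect late in the chase. Both bands need to respond linearly.
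5. If they do, try (mature + immature) / loading signal as your estimate of total receptor, with background subtracted from each value. Maturation then moves receptor between two bands that you count.
6. If they don't, prepare membranes at each time and measure specific binding of about 15 nM [3H]QNB, a muscarinic radioligand. Describe that result as turnover of binding-competent receptor.
7. Divide each value by the time-zero value. If a single exponential describes the decline, fit fraction remaining = exp(−kt) and calculate half-life = ln(2) / k. If little is lost in eight hours, report that the half-life exceeds the chase.

Repeat the time course with independent cultures, and build the model on the two-band estimate or the binding data.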